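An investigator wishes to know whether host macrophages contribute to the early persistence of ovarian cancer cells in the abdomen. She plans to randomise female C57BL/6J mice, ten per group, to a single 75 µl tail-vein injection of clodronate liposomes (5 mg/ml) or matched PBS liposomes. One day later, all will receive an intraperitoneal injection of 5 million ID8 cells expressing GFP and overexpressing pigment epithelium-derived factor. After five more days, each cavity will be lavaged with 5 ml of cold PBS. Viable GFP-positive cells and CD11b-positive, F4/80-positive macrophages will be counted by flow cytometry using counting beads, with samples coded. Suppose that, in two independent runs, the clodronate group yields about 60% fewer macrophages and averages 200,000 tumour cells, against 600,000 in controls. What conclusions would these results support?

The results support the conclusion that host macrophages promote the early persistence of these PEDF-overexpressing ID8 cells in the peritoneal cavity. Partial depletion was accompanied by a loss of about two-thirds of the recoverable tumour cells.

Randomisation, coded samples and matched liposomes make handling an unlikely explanation, and the effect appeared in both runs. Counting beads give absolute numbers, so the fall is not an artefact of changing cell proportions, and the macrophage counts confirm that depletion reached the cavity.

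Might clodronate have killed the tumour cells directly? That would require substantial exposure, but the liposomes were given intravenously a day earlier and are largely cleared by phagocytes within that time. Released clodronate crosses membranes poorly and is rapidly excreted or bound to bone. Direct toxicity is therefore an unlikely cause of a threefold difference.

The conclusion applies to cells recoverable by lavage at five days. The experiment does not distinguish resident from recruited macrophages, or test whether their support depends on PEDF, since every tumour cell inoculum overexpressed it.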